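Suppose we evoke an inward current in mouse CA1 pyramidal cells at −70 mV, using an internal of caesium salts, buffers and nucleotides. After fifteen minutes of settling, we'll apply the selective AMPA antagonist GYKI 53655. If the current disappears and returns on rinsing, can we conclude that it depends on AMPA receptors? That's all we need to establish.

You'll be testing a drug on a cell whose contents have been exchanged, and losing a native suppressor can shift the starting level. In CA1, departing polyamines can swell EPSCs, leaving no room for enhancement by tianeptine or δ agonists. Evidence across labs is uneven, so anyone studying that enhancement should use 100 µM pipette spermine and check against cells without it.

Your currents may swell too, but that misleads when the answer rests on their size or their capacity to grow. Yours rests on disappearance. Polyamine loss cannot silence a response just when an antagonist arrives, then restore it on rinsing.

So yes, the conclusion would hold. Keep your internal, monitor access as usual, and run the baseline, antagonist and rinse as planned.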